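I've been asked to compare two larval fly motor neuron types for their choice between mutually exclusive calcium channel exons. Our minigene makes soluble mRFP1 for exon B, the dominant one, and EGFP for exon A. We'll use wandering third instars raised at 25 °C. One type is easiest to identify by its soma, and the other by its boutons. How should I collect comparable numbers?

If convenience decides, each group gets sampled in a different part of the cell. That assumes a signal made by one nucleus reads alike everywhere. It needn't, even when the molecules are free to diffuse, and any difference between places then passes for a difference between groups.

In these neurons, terminals lean further toward the dominant exon than somata do. The evidence covers one gene, and nobody knows why it happens. The type I read at its boutons would look keener on B even if both spliced identically.

So I must compare like compartments, and I'll do the extra work of identifying both types in both places. I'll also build the reporter with its colours exchanged, and image both versions at fixed settings. Calling red/green R1 when B is red, and green/red R2 when B is green, I get the molar B:A reporter ratio from sqrt(R1 × R2), separately for each compartment. A terminal shift that favours B in both versions follows the exon, while one that favours red in both follows the colour.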